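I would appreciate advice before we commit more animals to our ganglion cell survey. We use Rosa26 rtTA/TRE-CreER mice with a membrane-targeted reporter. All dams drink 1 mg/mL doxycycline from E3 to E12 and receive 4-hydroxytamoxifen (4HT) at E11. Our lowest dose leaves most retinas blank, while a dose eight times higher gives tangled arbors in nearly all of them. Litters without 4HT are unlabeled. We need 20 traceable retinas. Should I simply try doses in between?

Counts like yours arise because each CreER-containing precursor has a chance of recombining that rises with 4HT, so low doses miss many retinas and high doses crowd them. Blanks mean something else when doxycycline begins after about E5. By then the Tet promoter may have lost inducibility, and additional 4HT will not help. You begin at E3, and your dense retinas confirm that CreER is available, so go ahead with intermediate doses.

Leave the doxycycline schedule and injection day unchanged. Try two and four times your lowest dose, each in several litters, and continue the no-4HT controls. Sort the retinas into those with no cells, 1–50 cells and more than 50, then take whichever dose provides the most retinas with separable arbors. Do not chase every blank, because a good sparse regimen can leave roughly a third empty.

Finally, divide 20 by the usable fraction at that dose. If it is one half, plan on at least 40 retinas. Trace isolated cells, and avoid assuming that any patch came from one recombination event.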